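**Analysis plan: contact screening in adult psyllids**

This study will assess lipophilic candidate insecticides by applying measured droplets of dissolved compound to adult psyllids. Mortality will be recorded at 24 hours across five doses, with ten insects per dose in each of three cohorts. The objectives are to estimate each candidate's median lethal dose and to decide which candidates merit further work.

**Eligible data.** All doses and controls will contain 0.01% Tween-80 by default, prepared by diluting a 1% v/v ethanolic stock a hundredfold in ethanol. Solvent alone can conceal activity even at high doses. For VU041 in adult Asian citrus psyllids, this surfactant is known to improve topical potency by a factor exceeding ten.

**Vehicle check.** For other compounds or species, one cohort will first receive moderate and high doses with and without Tween-80, each with a matching vehicle control. The surfactant will stay where it increases kill, be omitted where both preparations are equally effective, and be lowered or replaced where it kills controls.

**Estimation.** Control mortality is expected to be under 10%. Curves will be fitted to mortality corrected as (T − C)/(1 − C), with T and C denoting treated and control proportions dead. Every estimate will identify its vehicle.

**Classification.** Candidates that still fail may be tried in another carrier or by injection. None will be classified as inactive solely on surfactant-free contact data.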